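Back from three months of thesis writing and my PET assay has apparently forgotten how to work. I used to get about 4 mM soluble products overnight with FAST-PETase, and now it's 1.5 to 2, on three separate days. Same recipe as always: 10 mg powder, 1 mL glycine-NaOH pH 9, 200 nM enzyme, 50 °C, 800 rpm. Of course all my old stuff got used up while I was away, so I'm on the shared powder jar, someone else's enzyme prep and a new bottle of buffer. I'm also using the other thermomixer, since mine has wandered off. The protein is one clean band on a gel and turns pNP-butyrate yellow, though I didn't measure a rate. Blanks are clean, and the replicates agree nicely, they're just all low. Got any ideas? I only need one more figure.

My money is on the shared powder. FAST-PETase is very sensitive to crystallinity and particle size, so a different grade or coarser grind could easily halve your yield with tidy replicates. Ask what's in the jar and how it was milled, since grinding without pre-freezing can leave amorphous PET more rigid and less digestible even when its crystallinity looks fine. The fix is to get your old grade, or pre-freeze amorphous film in liquid nitrogen, cryomill it and sieve it to your old size range.

Next is the enzyme, since a clean band and a yellow tube don't tell you how much is active. Confirm that it really is FAST-PETase, remeasure A280 with the right extinction coefficient, and compare its pNP-butyrate rate with another prep if you can. Then come the buffer and the mixer, which you can check today. Confirm the buffer's molarity and measure its pH at 50 °C, because glycine set to 9 at room temperature drops to about 8.4 when warm, leaving little capacity for the acid you're making. Remake it your old way if in doubt. Put a probe in a tube of water in the mixer, as a few degrees too hot shortens this enzyme's life, and check that the powder stays suspended and liquid isn't condensing under the caps.

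Then run one overnight in duplicate with your current setup alongside four single changes: known cold-milled amorphous powder, another enzyme prep (or 400 nM of this one), fresh buffer and a different mixer. Sample at two hours and at the end, and check the final pH. Whichever swap restores about 4 mM is your answer, although extra enzyme can also partly mask poor powder. Being slow from the start suggests powder or enzyme dose, while stalling later suggests heat, pH or exhausted amorphous material.

If nothing restores it, 1.5 to 2 mM with clean blanks is still perfectly usable. Run every condition for the figure together, including your reference, note the new materials and avoid pooling with the old data. Set aside enough powder and enzyme first, before those wander off too.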